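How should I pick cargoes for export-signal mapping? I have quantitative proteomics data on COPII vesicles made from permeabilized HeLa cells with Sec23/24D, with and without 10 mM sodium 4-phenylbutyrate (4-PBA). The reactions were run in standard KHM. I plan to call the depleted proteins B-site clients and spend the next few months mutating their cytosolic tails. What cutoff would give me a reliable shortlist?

**Best answer:** Your KHM contains about 110 mM acetate, roughly ten times your drug concentration. Acetate is a carboxylate, and it binds the same B-site arginines that recognize export signals and 4-PBA. Your untreated sample may therefore be partly inhibited already, while the drug has to compete for the site. Real clients could appear unchanged, and no cutoff would reliably recover them. I would make new vesicles before starting the mutagenesis.

1. Switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. You can still permeabilize in KHM, but the final wash, resuspension and reaction must use chloride. Dialyze the coat proteins into chloride too, and give controls NaCl to match the sodium 4-PBA.

2. For every 100 µL, mix cells containing 25 µg protein with 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Titrate the drug around 10 mM, and stop after 10 minutes at 37°C to keep post-ER contamination low.

3. Prepare parallel vesicles with Sec24D L750W to show what full blockade does to each protein.

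4. Confirm that syntaxin 5, membrin, Erv46 and Rer1 move together, then divide every protein's treated/control ratio by their mean ratio. A blocked site yields fewer vesicles, so even nonclients fall in uncorrected data.

5. Judge membrane integrity from ribophorin I and a sample without coat. Do not reject samples for raised calnexin, BiP, GRP94 or ERp57, since blockade itself enriches them.

6. Shortlist proteins whose corrected packaging falls reproducibly with both drug and mutant. Expect p24 and ERGIC-53 to drop by about half with drug, although that guide comes from CHO cells.

The size of acetate's effect in budding is uncertain. Blots comparing the two anions at equal ionic strength, each with and without drug, will show how far to trust your existing data.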